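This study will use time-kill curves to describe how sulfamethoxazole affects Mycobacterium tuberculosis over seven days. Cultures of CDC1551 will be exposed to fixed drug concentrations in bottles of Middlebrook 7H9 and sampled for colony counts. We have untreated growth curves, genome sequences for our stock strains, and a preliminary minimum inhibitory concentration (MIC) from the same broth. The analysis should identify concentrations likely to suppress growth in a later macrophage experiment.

The primary comparison will be drug response with and without vitamin B12. CDC1551 is defective in MetH, one of two methionine synthases that recycle methylfolate. B12 represses the other, MetE, trapping folate and sharply increasing sulfonamide susceptibility. Because macrophages appear to provide B12 and 7H9 does not, curves from plain broth could greatly overestimate the concentration needed.

1. We will verify the metH truncation in our stock and add MetH-intact H37Rv, plus an existing complemented control if obtainable.

2. Each strain will have three arms: unsupplemented 7H9, B12, and B12 with 1 mM L-methionine. A pilot will begin at 1 µM cyanocobalamin, kept dark, and titrate it until the MIC no longer moves. That level will be used throughout.

3. Washed cells will be tested against twofold drug dilutions from about 0.03 to 64 µg/mL. Bottle concentrations will bracket each arm's own seven-day MIC.

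4. Every strain and arm will have a drug-free bottle. If it fails to grow, that arm will be reported as uninterpretable, since methionine starvation caused by B12 could pass for drug action.

5. We will plot the change in log10 colony count against the matching control and calculate MIC without B12 divided by MIC with B12. We expect a large ratio only for CDC1551. A shift that remains with methionine will count against starvation as the sole cause.

6. Selected concentrations will be checked with both genotypes in macrophages maintained in 10% fetal bovine serum, a B12 source. Treated and untreated wells will be plated at 0 and 72 hours.

Any general claim will require activity against H37Rv. Evidence for the effect comes from few strain backgrounds, so the pilot must confirm it in our medium. Folate trapping will remain an inference, and these curves will not establish clinical benefit.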